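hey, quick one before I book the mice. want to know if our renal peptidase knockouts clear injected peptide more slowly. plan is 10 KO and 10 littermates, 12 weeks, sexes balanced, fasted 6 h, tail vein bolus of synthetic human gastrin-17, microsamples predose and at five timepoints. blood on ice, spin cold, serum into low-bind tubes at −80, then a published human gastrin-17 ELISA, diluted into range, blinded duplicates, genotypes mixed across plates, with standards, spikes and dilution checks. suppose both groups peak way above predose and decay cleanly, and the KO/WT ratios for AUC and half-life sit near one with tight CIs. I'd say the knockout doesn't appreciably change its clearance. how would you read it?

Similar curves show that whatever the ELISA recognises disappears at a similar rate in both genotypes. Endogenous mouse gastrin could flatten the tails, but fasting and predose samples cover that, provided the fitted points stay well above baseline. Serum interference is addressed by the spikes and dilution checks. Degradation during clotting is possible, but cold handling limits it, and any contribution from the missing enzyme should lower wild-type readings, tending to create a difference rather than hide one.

Could the assay simply be unable to see a difference? A human kit can give a false null in mice when it is asked to measure the animals' own hormone, which its antibodies may recognise poorly or which may lie near the detection limit. Both groups then read as background, however good the standard curve. Here the analyte is synthetic human gastrin-17, the molecule the kit was built for. A large rise over predose followed by a clean decay shows, in both genotypes, that it follows changing amounts of the injected material in mouse serum.

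Cleavage products could hide an effect only if they reached the blood, registered in a kit intended for gastrin-17, and persisted in amounts that closely offset the difference in both AUC and half-life. Nothing described points to that. A true null needs no such coincidence, since filtration and other peptidases can clear a small peptide without this enzyme. Littermates, blinding and mixed plates limit bias, and tight intervals would exclude a sizeable difference lost in noise.

Book the mice and go ahead as planned. Those results would support the reading that the knockout does not appreciably change clearance of injected human gastrin-17 at this dose.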